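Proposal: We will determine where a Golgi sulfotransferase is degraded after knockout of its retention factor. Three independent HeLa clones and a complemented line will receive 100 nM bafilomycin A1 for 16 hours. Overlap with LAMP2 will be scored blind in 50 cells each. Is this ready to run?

Review: Clonal artifacts would be the standard objection, but your independent clones and complementation answer it. My concern is that the inhibitor's target operates along the route as well as at its end. When a drug affects two contributors to an outcome, one can conceal the other. DL-AP5 blocks NMDA receptors, for example, but near pH 7.0 also enhances an acid-gated channel, which may mask its protection of injured neurons.

Here, stopping digestion should increase lysosomal signal, while neutralizing the Golgi apparently cuts off supply. Prolonged bafilomycin can thus rescue the enzyme in the Golgi, and low LAMP2 overlap would not exclude normal degradation in lysosomes.

Please revise before running. Isolate lysosomes from wild-type and knockout cells that have had no bafilomycin, and blot for the enzyme and its fragments, which can escape immunostaining. Compare untreated cultures with cultures given E64d, leupeptin and pepstatin A for 24 hours, because an efficiently digested protein may barely register.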